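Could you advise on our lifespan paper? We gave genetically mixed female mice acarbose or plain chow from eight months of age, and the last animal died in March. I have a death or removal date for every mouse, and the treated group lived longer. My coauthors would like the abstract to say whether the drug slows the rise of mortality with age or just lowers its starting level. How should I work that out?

Put longer survival in the abstract, supported by the Cox hazard ratio, and leave that question open. A Gompertz fit will divide the benefit between baseline and slope, but these estimates compensate for each other. Another cohort can reproduce your hazard ratio yet divide it very differently, however small your P value. Nobody knows how often this happens.

To find out for acarbose, run an independent cohort and fit it separately. Compare the slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then the baseline effects likewise. Classify the drug only if direction and size recur.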